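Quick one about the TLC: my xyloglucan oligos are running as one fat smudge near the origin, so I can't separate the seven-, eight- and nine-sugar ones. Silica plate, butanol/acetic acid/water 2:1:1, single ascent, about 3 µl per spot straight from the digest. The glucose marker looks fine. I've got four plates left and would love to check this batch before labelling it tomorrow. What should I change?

Run the plate two or three times in the same solvent, and load less. Oligosaccharides this large move only a little in one ascent of 2:1:1, and 3 µl of raw digest probably adds a broad origin, too much sugar and some salt. Your good glucose spot suggests that the plates and solvent are fine.

For the next plate, I'd do the following:

- Clean up a small aliquot. Add three volumes of ethanol, chill and spin out the polymer and much of the protein. Dry the supernatant and redissolve it in water. If the digest contains much nonvolatile buffer, desalt it with a little mixed-bed resin too.
- Load about 1, 3 and 6 µg of sugar in separate lanes. Apply 0.5 µl at a time as narrow 5 mm bands, drying between additions.
- Include untreated digest, undigested xyloglucan and a known oligosaccharide mixture if you have one. Maltoheptaose is a useful rough guide otherwise.
- Use fresh solvent in a saturated tank and run nearly to the top. Dry thoroughly between ascents, and stain only after the last, using thymol or orcinol with sulfuric acid. Each ascent takes several hours on a 20 cm plate, so start now.

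You're looking for three bands, with the seven-sugar one fastest and the nine-sugar one slowest. The two eight-sugar isomers from tamarind usually run together.

If the cleaned sample resolves and the raw digest smears at the same loading, salt or polymer was the trouble. If everything is sharp but still low, use the second plate with a wetter mixture, such as butanol/acetic acid/water 1:1:1. If the standard moves but your sugar stays at the origin, the digestion is incomplete, so add fresh enzyme overnight and recheck before labelling.

Aluminium- or plastic-backed plates can be cut into strips to try both solvents at once. Should TLC still be ambiguous, MALDI-TOF or HPAEC will settle the composition in a short run.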